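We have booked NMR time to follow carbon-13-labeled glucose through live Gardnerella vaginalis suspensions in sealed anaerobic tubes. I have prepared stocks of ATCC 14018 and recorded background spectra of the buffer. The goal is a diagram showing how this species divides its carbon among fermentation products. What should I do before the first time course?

Change the strain first, or your diagram will probably lack a branch. Formate, a food for another vaginal anaerobe, is secreted by UPII 315-A and other Gardnerella. It is undetectable from ATCC 14018, whose pyruvate formate-lyase gene contains an early stop. Being the type strain does not make it metabolically representative.

Obtain UPII 315-A and confirm full-length genes for that enzyme, its activating enzyme, and the lactate and acetate pathways. Verify the products in three 48-hour anaerobic cultures against uninoculated broth. Spend labeled glucose only on a stock that passes.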